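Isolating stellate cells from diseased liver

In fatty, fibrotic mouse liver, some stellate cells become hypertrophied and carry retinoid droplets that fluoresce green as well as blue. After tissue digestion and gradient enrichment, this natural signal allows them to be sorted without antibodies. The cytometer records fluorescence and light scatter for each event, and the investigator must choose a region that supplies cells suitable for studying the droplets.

A hasty sort of the most granular green events appears pure by fluorescence but yields mainly opaque, diffusely glowing cells without separate droplets. The gate therefore needs an upper limit on side scatter. Display scatter linearly to spread out the bands, preferably using the 561 nm laser. Examine trial sorts from the medium and high bands microscopically, place the limit where opaque cells begin to predominate, and keep the medium band. Roughly half of those cells will be intact. Because the supporting evidence is narrow and preparations vary, verify the limit locally.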